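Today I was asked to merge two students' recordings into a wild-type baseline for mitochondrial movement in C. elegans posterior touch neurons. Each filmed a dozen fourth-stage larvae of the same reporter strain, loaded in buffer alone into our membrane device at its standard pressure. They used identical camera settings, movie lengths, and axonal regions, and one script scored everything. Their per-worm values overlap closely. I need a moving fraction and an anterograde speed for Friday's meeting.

Ordinarily I would pool the per-worm values, which goes wrong if some animals were paralyzed with levamisole. At 3 mM, it can roughly double the share of mitochondria moving while reducing anterograde speed, so a mixed average would describe neither condition.

These worms all sat in buffer alone, in one device at one pressure, so that problem cannot arise. I'll pool them as planned. For each animal I'll calculate moving divided by total and mean anterograde speed, then report each measure's average and confidence interval across animals.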